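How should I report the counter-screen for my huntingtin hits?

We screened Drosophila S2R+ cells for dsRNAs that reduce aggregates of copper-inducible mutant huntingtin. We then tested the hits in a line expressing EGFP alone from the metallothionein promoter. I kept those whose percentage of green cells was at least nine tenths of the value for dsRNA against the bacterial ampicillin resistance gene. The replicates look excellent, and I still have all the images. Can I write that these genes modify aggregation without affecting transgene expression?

So far, you can write that the hits passed a comparison with AmpR dsRNA, whose neutrality has not been tested.

Although flies lack that gene, the dsRNA is diced into short fragments, and just one matching a fly transcript might reduce expression. Hits resembling AmpR would then be reducing it too. Excellent replicates offer no protection, because all share the same denominator.

Here is what I would do, with most effort going into steps 2 and 3.

1. Scan the AmpR fragment in both orientations for 19-nucleotide identities with fly transcripts. Aim for zero, even if your library rules are looser.

2. Find any induced wells that received no dsRNA. Also set up a small plate containing untreated cells, AmpR and a second foreign sequence, with equal dsRNA doses and the same copper throughout.

3. From separate experiments, obtain each control's ratio to untreated and a confidence interval. Extract cellular intensity too, since a half-bright cell may still count as green. If everything agrees well inside your margin, leave the scores alone. If both dsRNAs are similarly low, suspect a general dsRNA response and continue using dose-matched controls. If just one is low, retire it.

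4. Should AmpR be the low one, call its ratio c. Your filter has been allowing losses up to 1 − 0.9c, or nearly a quarter if c were 0.85. Multiply each hit's ratio by c for an interim list. Then repeat those hits with a validated control in both the EGFP and huntingtin lines, because an off-target could distort aggregation as well.

5. Verify each gene with a non-overlapping dsRNA and sort by residual expression change. Use a copper series to find the smallest expression drop that reduces aggregates, and make your margin tighter than that.

6. Check that the final calls survive whichever clean control you divide by.

This warning rests on a single qualitative report that gave no size for the bias. Your control may well be sound, and the comparison plate will tell you.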